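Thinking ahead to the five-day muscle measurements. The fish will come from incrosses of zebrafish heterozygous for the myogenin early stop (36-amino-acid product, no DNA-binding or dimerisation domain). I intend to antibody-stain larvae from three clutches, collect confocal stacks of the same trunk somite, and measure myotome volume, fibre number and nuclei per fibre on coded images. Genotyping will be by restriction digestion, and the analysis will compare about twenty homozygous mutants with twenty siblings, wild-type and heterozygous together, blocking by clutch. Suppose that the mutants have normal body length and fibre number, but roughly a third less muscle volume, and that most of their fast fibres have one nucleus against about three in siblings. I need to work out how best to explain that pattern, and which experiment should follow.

My first question is whether pooling the siblings distorts the baseline. Heterozygotes make up about two-thirds of that group, so a partial phenotype would lower it. But one working copy of myogenin is probably enough, and a 36-residue fragment unable to dimerise is an implausible dominant negative. Any dosage effect would also shrink the observed difference, so it could not create this pattern. The digests let me check by plotting heterozygotes separately.

Could the mutants simply be delayed? Normal length and fibre number argue against that, and fast fibres are ordinarily multinucleate by two days, so the delay would have to be enormous.

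I therefore read this as fibres forming in normal numbers but failing to gain nuclei by fusion, and remaining smaller. Two-thirds of the volume with roughly a third to a half of the nuclei means each nucleus supports more cytoplasm, suggesting partial compensation. Since the unfused cells have not become extra fibres, they may be lingering undifferentiated, dying or being produced in smaller numbers. I would count nuclei outside fibres, with Pax7 staining, to begin separating these possibilities.

The likeliest explanation is that myogenin is dispensable for initial differentiation but needed to activate fusion genes. I would next examine myomaker, myomixer and jam2a expression at about 18 to 24 hours, then restore myomaker in mutant fast muscle, with myogenin as a positive control. Recovery of both nuclei and fibre volume would tie the size deficit to fusion, while recovery of nuclei alone would indicate a separate growth role.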